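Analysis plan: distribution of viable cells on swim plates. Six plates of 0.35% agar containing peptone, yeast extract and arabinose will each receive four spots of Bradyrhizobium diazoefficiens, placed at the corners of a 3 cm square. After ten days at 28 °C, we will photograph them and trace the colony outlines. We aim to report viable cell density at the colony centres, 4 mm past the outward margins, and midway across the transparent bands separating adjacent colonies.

Both transparent sites will be counted directly, with planning values of 10⁷ CFU/ml at 4 mm and 10⁸ between colonies. We will not extrapolate exponentially from an assumed turbidity threshold, because clear agar can be heavily populated and that calculation can undershoot the outer site about 100-fold.

Agar from these sites will be dispersed and plated as triplicate 20 µl drops at total dilutions of 10⁻² through 10⁻⁶. Density will equal mean colonies/(0.02 ml × total dilution). The planning values are approximate and come from a single strain, so our own counts will replace them.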